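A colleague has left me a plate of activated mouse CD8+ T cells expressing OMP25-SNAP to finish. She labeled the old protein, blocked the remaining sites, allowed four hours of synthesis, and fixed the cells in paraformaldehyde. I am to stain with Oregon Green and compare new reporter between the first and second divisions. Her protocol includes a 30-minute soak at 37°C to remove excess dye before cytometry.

I'll keep the 30-minute soak and run the comparison as written. A warm washout can distort this measurement in living activated T cells, where autophagy removes labeled mitochondria faster in some subsets and makes them appear to synthesize less. These cells were fixed before the green stain, so nothing is being delivered to lysosomes any longer. The soak simply lowers background, and a bafilomycin chase would tell me nothing. I'll subtract the tag-negative median as usual and compare green intensity between the two division gates.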